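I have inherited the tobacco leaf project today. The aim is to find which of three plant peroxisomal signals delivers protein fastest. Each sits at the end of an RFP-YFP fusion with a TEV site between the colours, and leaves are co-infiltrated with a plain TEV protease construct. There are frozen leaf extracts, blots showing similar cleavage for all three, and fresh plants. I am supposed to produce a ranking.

Would import actually stop the cutting? Peroxisomes admit folded complexes, so the protease could accompany its substrate inside and even out the bands. That explanation is inferred from yeast, and I need to check what happens in leaves.

Red protein severed before import is stranded outside, which gives me a record of what happened first. I will image fresh leaves at matched reporter and protease levels, find peroxisomes by YFP, and subtract background. Provided both red pools are measurable, I will rank signals by peroxisomal over cytosolic mean RFP brightness, highest first.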